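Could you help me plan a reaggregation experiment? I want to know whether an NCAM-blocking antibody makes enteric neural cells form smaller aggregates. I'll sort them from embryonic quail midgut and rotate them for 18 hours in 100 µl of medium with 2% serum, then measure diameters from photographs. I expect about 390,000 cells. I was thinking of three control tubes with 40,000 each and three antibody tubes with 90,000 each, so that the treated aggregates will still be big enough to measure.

The diameters you photograph will reflect how crowded each suspension was at the start, as well as anything the antibody does. Under your conditions, diameter is roughly constant from 0.17 to 0.5 million cells/ml, while 0.67–1.0 million gives smaller, much more numerous aggregates. Your controls would start at 0.4 million and your treated tubes at 0.9 million, so even an inactive antibody could appear to work.

Pool the sorted cells, count them and dilute to about 0.3 million cells/ml, where a modest counting error barely affects diameter. Allow for the antibody volume so that every tube ends up at 100 µl. Rotate all tubes at one speed and stop them together, since time, speed and cell composition also influence size. Then measure the round, well-defined aggregates.

Crowded cells might start many clusters that compete for the remaining cells, or they might exhaust the medium. Neither explanation is established, and the plan holds under both. Put 30,000 cells in every tube and spend the surplus on replicates.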